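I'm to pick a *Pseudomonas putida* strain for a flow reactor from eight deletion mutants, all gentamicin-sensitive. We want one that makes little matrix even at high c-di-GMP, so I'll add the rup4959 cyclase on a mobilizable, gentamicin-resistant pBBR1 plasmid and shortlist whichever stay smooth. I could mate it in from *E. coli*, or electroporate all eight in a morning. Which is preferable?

Background resistance shouldn't trouble either route, as all eight are sensitive. However, this screen rewards doing nothing under a challenge, and any such screen favours candidates that were never properly challenged. A clone whose plasmid still gives resistance but no longer makes active cyclase would look like my best performer. I could end up recommending a strain that is perfectly able to foul the reactor.

Mating wins, because electroporation has reportedly rearranged pBBR1 plasmids with rup4959 where conjugation hasn't. That's just one laboratory's observation, with no known cause, but acting on it costs little.

I'll combine 0.75 mL each of recipient, donor and pRK600 helper, wash, mate on a filter overnight at 30°C, and select on gentamicin with 100 µg/mL nitrofurantoin. Then I'll read at least 50 exconjugants per strain at 48 hours, alongside wild type. To make the shortlist, a smooth candidate must yield a plasmid that digests like the original, and stay smooth across another 50 exconjugants after curing and remating.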